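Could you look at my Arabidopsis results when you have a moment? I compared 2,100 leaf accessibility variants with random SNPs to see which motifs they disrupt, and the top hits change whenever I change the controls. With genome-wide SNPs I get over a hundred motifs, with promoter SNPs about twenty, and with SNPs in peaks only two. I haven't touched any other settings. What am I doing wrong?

Probably nothing is broken. Each control set asks a different question, and the SNPs in peaks come closest to yours, which is what distinguishes variants that alter accessibility from others in open chromatin.

Genome-wide SNPs differ from your variants in base composition and location, so many of those hundred hits just reflect what open chromatin looks like. Promoter SNPs remove only part of that bias. Two hits is the most credible result so far, though it could be an undercount if that control set is small or contains many real QTLs.

I would do one more run, fixing the design beforehand:

1. Keep one variant per independent signal, ideally the best fine-mapped SNP inside the affected peak, because linked bystanders dilute enrichment.
2. Draw controls from SNPs in leaf peaks that were tested but showed no association, excluding those in LD with your hits (r² above about 0.2).
3. Take five to ten controls per variant, matched on minor allele frequency, local GC content, peak strength, and distance to the summit and transcription start site. Plot the distributions to confirm that they overlap.
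4. Score both alleles identically in both sets, using JASPAR plant or Arabidopsis DAP-seq motifs clustered into families. WRKY or bZIP relatives often have nearly identical motifs, so testing each inflates your list.
5. Report odds ratios with confidence intervals at 5% FDR, and redraw the controls several times to check stability.

For a quick check today, compare the odds ratios of the twenty promoter hits across your existing runs. If they fall towards one with peak controls, the background explained them. If they hold but the intervals widen, you have lost power and need more controls.

If little survives, test whether the allele with the better motif match is consistently the more accessible one. That needs no control SNPs, and also suggests which families open or close chromatin.

Pooling all leaf peaks can also dilute factors confined to one cell type. To check, repeat the enrichment within each cell type's regions from a public leaf single-cell ATAC atlas of similar stage. Restrict both variants and controls, or that cell type's ordinary motif content will look like a genetic effect. Correct across all motif and cell type combinations, and inspect the counts, since rarer cell types may have too few variants to show anything.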